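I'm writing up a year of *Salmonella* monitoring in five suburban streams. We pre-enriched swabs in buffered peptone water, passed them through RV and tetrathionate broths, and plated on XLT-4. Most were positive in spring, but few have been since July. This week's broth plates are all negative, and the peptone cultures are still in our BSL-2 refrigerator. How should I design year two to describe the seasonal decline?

Start by streaking those refrigerated cultures directly onto XLT-4 today. They may hold culturable *Salmonella* that neither broth recovered. Broth recovery can sag for months, so your decline could reflect the streams, the culture method or both.

Incubate at 37°C, look at 24 and 48 hours, and verify up to three purified suspect colonies by agglutination or PCR. Any verified isolate changes that swab to positive. Reserve "not detected" for swabs that fail on the direct plate as well as in both broths.

Throughout year two, make this plate for every swab when you inoculate the broths, which avoids losses during storage. Draw two monthly prevalence curves, one from the broths alone and one from all routes. A trough that fills in on the second curve points to culture failure. Also report the monthly fraction of positives that neither broth caught.

Compare years using only the broth curve, because an added route can itself raise prevalence. There is little evidence on how well the gain carries between laboratories, so let your own curves show its size. A healthy control strain cannot settle this, as it says nothing about stressed cells.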